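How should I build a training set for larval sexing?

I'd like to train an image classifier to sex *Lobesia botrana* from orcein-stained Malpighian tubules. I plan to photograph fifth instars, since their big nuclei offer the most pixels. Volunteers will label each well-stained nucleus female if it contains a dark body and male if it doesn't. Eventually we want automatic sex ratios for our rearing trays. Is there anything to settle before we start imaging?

Settle where your labels come from. Fifth-instar females of this moth have only a tiny W body, and some of their nuclei look just like male nuclei. Your volunteers would label those male. A model could then agree beautifully with the volunteers while undercounting females.

I would build the set this way.

1. Switch to third instars if your schedule allows. Their oval nuclei are smaller and less polyploid, but females show one clear body. Adults are a poor substitute, as their body is broken into several pieces.

2. Standardize the slides, using a brief Carnoy fixation followed by 1.5% lactic acetic orcein. Process both sexes together so that the model cannot learn sex from the staining batch.

3. Attach labels to animals, and verify your third-instar calls against independently sexed larvae of that stage. For any fifth instar, take the label from its ovaries or testes.

4. If you need to sex fifth instars, run a pilot before training. Take about 20 females and 20 males identified by gonads, and have someone unaware of their sex score about 30 nuclei from each. Plot the fraction of nuclei with a body for every larva. Continue with this scoring only if the sexes are cleanly divided.

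5. If they overlap, dissection for gonads is probably your best next option for older larvae. Don't count on software to recover a body that isn't visible.

6. Keep all images from one animal in the same training or test partition. Combine predictions across its nuclei, and evaluate the final call against independently determined sex. Report how often females are called male, and use the model only on the stage you tested.

Since you only need tray sex ratios, sample the trays at third instar and train on those images.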